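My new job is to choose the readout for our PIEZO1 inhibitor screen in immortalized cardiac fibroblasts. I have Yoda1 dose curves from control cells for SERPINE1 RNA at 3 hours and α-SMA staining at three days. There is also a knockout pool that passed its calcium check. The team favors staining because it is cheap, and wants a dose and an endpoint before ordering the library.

Most people would pick the biggest dose-dependent signal and cite the calcium check for specificity. But off-target effects also rise with dose, and if part of the staining bypasses PIEZO1, even a perfect inhibitor will look weak.

Deleting the channel often removes Yoda1 effects lasting days. Still, a late protein response can partly remain after calcium is lost and early RNA is reduced. Findings vary among labs, so I must test both candidates in our fibroblasts.

That means three independent dose series in knockout and scrambled-guide cells side by side, with vehicle at both times. I'll verify calcium loss at every passage and check that TGF-β still induces α-SMA. For each dose and readout, I'll divide the knockout's log fold change over vehicle by the control's, attach a confidence interval and test the genotype-by-treatment interaction within experiments.

The screen gets a condition with a strong control response and a ratio near zero, confirmed by siRNA. I'll leave any residual unassigned until validated null clones exclude surviving functional cells.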